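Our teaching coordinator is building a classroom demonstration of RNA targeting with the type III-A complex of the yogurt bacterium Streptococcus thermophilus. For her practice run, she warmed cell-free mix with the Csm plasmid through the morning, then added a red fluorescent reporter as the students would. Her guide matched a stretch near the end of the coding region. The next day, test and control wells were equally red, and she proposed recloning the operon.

Preparing the effector ahead of time is standard for Cascade, where it improves silencing, but the same habit can leave a sound Csm construct with no visible effect. Her red wells are therefore no reason to reclone yet.

She should first repeat the practice run with both plasmids entering fresh mix together, using 1 nM effector and 0.5 nM reporter. She should also make a few guides for the opening stretch of the message, avoiding flanks that can pair with the crRNA tag. A functioning complex may leave expression untouched when aimed near the end. After reading for 16 hours at 29°C, she can subtract the mix-only value from every well and divide each test value by the nontargeting value. A useful guide will fall reproducibly below one, while a template-strand guide should not.

This advice comes from limited experience with another species, and it may not transfer exactly. If advance preparation would suit the class, she should try a successful guide both ways, with matched nontargeting wells, before writing the handout.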